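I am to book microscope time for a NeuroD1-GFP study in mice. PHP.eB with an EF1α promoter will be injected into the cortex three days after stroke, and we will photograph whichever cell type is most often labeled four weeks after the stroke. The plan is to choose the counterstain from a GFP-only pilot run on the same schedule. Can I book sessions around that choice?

I would be letting one construct speak for another, which fails if the payload changes which cells show expression. That happens, for unknown reasons, when PHP.eB is given intravenously at reperfusion: about half of the reporter's labeled cells are endothelial a week later, while NeuroD1-GFP mostly labels neurons. With that protocol I would need to map the actual cargo in injured mice before choosing.

Our vector goes straight into the brain on the third day, however, and under those conditions both constructs mainly label neurons. The majority type is all I need. I will use the GFP pilot as planned, expect NeuN to be the counterstain, and book the sessions.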